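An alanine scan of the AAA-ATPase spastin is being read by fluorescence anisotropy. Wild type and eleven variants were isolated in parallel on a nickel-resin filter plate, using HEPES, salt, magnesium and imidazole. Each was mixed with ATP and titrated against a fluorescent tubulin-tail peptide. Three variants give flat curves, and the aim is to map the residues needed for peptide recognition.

Divide every culture, wild type included, before lysis, and run two purification plates: one without added nucleotide and one with 1 mM ADP in every buffer. Change nothing else.

The reason follows from what a well reports. Anisotropy depends on bound peptide, which depends on the state of the ATPase. That state can reflect both the substitution and the nucleotide present during isolation. Because variants tolerate nucleotide absence differently, uniform handling does not cancel the effect, and ATP added shortly before reading cannot be trusted to reverse it. One plate therefore confounds a lost contact with sensitivity to purification.

Quantify both sets by Bradford, since ADP absorbs ultraviolet light. Calculate carryover as 1 mM divided by each well's dilution factor, then equalise ADP and ATP throughout the titrations. Compare variants with wild type from the matching condition, and repeat with fresh preparations.

Binding in either condition shows that a variant can bind. Failure in both implicates the mutation more securely. This behaviour is documented for only one enzyme, so pilot a few spastin variants first.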